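How can something real vanish before anyone tests it? Maize geneticists may require a fertility-restoring mutation in every fertile descendant. Because new restorers arise at other genes, one plant with a different mutation can eliminate the correct candidate.

Cell biologists may count progenitors by the visible organoids that they form. Cells that make tiny clones are then scored as absent, although replating their wells yields colonies. Both screens demand something that some true cases lack.

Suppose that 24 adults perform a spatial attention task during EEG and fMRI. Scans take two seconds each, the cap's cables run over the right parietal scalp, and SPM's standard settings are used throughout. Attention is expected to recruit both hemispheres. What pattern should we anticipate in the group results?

Standard settings include a pass-or-fail screen, whose errors will collect among the weakest cases.

| Earlier case | Imaging counterpart |
|---|---|
| Visible size required | Intensity above 80% of global mean required |
| Tiny clone | Darkened cortex |
| One plant eliminates a gene | One participant eliminates a voxel |

Right-sided activity could disappear, suggesting left dominance.

EEG hardware, probably the cabling, can dim cortex until SPM masks it out untested. Calculate each region's coverage in every mask, and compare holes with mean images. If signal remains, multiply each participant's normalised, smoothed volumes by G/M, the group's mean image over their own. Refit both levels and verify coverage before interpreting any absence.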